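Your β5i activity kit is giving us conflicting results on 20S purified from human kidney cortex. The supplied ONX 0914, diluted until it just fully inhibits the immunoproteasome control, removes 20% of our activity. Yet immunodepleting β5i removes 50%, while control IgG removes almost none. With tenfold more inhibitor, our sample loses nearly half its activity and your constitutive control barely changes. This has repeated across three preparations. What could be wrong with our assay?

Most likely the working dose of ONX 0914 is too low for your sample, and the true β5i contribution is near 50%. Immunodepletion and the higher dose agree, and the nearly unaffected constitutive control argues against β5 inhibition explaining the difference.

Kidney contains intermediate proteasomes, and the β1-β2-β5i form can need more ONX 0914 than immunoproteasome. A dose that just blocks the control can leave it partly active, and that remainder looks constitutive. This fits your results, but needs confirming in your material. Alternatively, your wells may contain more active sites or inhibitor-binding material than the control wells. Because inhibition is covalent, a short preincubation would magnify either problem.

Run 1, 3, 10 and 30 times your current dose against your sample, both controls and, if obtainable, purified β1-β2-β5i, at matched 20S concentration and DMSO, preincubating for 30 and 60 minutes at 37°C before adding substrate. Choose conditions where that intermediate is fully blocked, kidney inhibition plateaus and the constitutive control loses less than about 10%. Without the intermediate, use the highest dose that spares the constitutive control and report a lower bound. Include a sample and control mixture at the original dose. If the control becomes harder to inhibit, the preparation is consuming inhibitor, whereas additive results point to the proteasomes themselves.

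To confirm, treat the β5i-depleted supernatant with the higher dose, which should now have little effect. Depletion also removes any β5 sharing a particle with β5i, so it may read slightly high. If you find no clean plateau, quantify with a subunit-resolving active-site probe. Earlier low-dose results should be rerun, as they probably underestimate β5i.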